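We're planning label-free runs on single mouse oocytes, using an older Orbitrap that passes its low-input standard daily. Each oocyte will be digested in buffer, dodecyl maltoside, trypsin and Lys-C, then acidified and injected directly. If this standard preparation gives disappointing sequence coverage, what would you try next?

Many would suspect the ageing instrument, but its daily standard argues against a fault there.

I'd look at the absence of any step that sets the chemical state of your proteins. Identification depends on a fragment having its predicted mass. Fragments that remain tethered to others, or react while they wait, fail that test even when plentiful.

For you, the likely casualties are cysteine peptides, probably through persistent disulfides or oxidation. The gaps would look like poor sensitivity, and might push you into pooling oocytes unnecessarily. Search with cysteine unmodified and count how many identified peptides contain it. Almost none would support this suspicion.

Then try adding dithiothreitol (DTT) to the digestion mix, with no alkylation afterwards. It can bring those peptides back in cultured human cells, with the final acid apparently preserving the thiols. Laboratories disagree about the benefit, and oocytes hold far more protein, so run your own titration.

Compare no DTT with 0.5, 1 and 2 mM, freshly made, on one plate. After two hours at 50 °C, acidify promptly to about pH 2, chill, and inject in shuffled order. Leave match-between-runs off. Pick the smallest dose that gives the full cysteine gain without worsening cleavage or total identifications. If the recovered peptides fade along the queue, check the pH and shorten the wait.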